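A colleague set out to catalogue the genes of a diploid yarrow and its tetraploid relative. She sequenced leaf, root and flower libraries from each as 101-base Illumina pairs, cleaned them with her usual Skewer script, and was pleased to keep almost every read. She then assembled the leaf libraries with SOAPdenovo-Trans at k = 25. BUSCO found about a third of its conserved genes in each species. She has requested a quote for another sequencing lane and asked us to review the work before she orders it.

Gently cleaned RNA-seq reads still contain miscalled bases and sometimes adapter fragments, and assemblers are not equally tolerant of such input. Trinity and Trans-ABySS usually gain a little from the retained coverage. SOAPdenovo-Trans at k = 25 can lose roughly half the BUSCO genes it would recover after strict trimming. Disruption of its graph is the likely, though unconfirmed, reason. She should postpone the order and do the following.

1. Pick the assembler, because that determines the cleaning. Trinity or Trans-ABySS is a sensible default.

2. Run Rcorrector on the raw reads. Save the originals for variant analysis, since correction may erase true differences between the tetraploid's gene copies.

3. If she stays with SOAPdenovo-Trans, trim the corrected reads in Trimmomatic with adapter clipping, followed by SLIDINGWINDOW:4:15 and MINLEN:30. This is the essential change. It cuts reads where mean quality across four bases falls below 15 and drops those left shorter than 30 bases. Nearly a quarter may vanish, which is no reason to relax it. For the other two assemblers, she can trim lightly for completeness or strictly for a cleaner result with slightly fewer genes.

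4. Try the strictly trimmed reads at k = 21 and with multiple k-mers, alongside Trinity. Either setting can bring SOAPdenovo-Trans level or ahead, although multiple k-mers may reduce contiguity and accuracy.

5. Add the root and flower libraries. For each species, compare pooling the reads with assembling separately, merging and clustering. Judge by complete and duplicated BUSCO genes.

6. Confirm the trimming choice by assembling identical libraries under both regimes, since Q15 is a starting point rather than an established optimum. Examine BUSCO recovery, complete open reading frames and the proportion of reads mapping back. If all three remain low, especially with raised GC content, she should look for adapters and trim harder before paying for more depth.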